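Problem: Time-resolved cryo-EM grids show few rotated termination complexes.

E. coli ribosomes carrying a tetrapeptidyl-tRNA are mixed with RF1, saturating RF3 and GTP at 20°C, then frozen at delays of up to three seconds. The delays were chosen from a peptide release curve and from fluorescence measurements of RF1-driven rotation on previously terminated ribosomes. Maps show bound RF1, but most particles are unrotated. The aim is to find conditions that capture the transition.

Freezing times are commonly chosen by adding peptide release time to the rotation time after RF1 rebinding. That leaves out the longest stage. Newly terminated ribosomes act as though rotation is locked until a slow activation step occurs, whereas rebound ribosomes have already been through it. At 20°C the estimate can be tenfold too short, and extra RF3 will not help.

1. Retime the reaction by fluorescence, using the same peptidyl-tRNA complexes that go on the grids. This matters most. Anticipate a mean near 30 s for a very short peptide, or 15 s for 13 residues.

2. Match the temperatures of the optical assay and the grid preparation. Activation accelerates nearly fortyfold between 20°C and 30°C, where the whole wait is about 1 s.

3. For single-molecule timing, acquire six-minute movies at 10 frames per second, with dyes lasting about 300 s. Early bleaching hides long waits.

4. Withhold ribosome recycling factor in one run, and sort first RF1 bindings from repeats.

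5. Vary RF3 from zero to saturation and fit the mean wait to τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). The activation rate is ka, the RF3 dissociation constant is K, and the rotation rates without and with RF3 are k0 and k3. Omit 1/ka for repeats. Obtain k3, roughly 3 per second, by timing from the productive arrival of labeled RF3.

6. Verify that peptide release takes about 0.5 s and that RF1 departs about a second after rotation in both groups. With excess complexes and saturating RF3, active RF1 divided by the initial bulk release rate should approximate the plateau wait.

7. Freeze grids around the measured mean, for example at 10, 30 and 90 s. Intermediates following rotation are brief and will remain a minority.

These times are guides drawn from short peptides and one stop codon. The physical basis of activation is unknown, so it may not appear as a distinct structural class.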